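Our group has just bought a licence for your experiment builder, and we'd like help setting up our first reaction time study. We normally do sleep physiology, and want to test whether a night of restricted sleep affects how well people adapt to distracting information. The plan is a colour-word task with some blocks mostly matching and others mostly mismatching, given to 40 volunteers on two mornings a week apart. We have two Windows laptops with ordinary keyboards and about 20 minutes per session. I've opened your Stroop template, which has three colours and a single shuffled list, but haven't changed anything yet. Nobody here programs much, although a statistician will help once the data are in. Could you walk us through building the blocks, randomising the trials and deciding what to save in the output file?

I'd extend the template to four colours in two pairs, because with three, people can learn which key each word predicts, and that mimics adaptation. Red and blue set the block's bias, while green and yellow stay 50% matching and provide your real measure.

- Make two 96-row lists. The mostly matching one has 56 matching and 8 mismatching red/blue trials, plus 16 of each for green/yellow. Reverse the red/blue counts for the other.
- Give each list its own loop, shuffled without replacement. Run 32 practice trials with feedback, then two blocks of one type and two of the other, with short breaks.
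- Show fixation for 500 ms, the word until response (2 seconds maximum), then a 500 ms blank. The session should take about 17 minutes.
- Save participant, session, sleep condition, block order, list filename, trial number, word, ink, pair, congruency, key, accuracy and reaction time, including missed trials.

Counterbalance sleep order and block order, keeping each person's laptop, block order and testing time constant. Separate copies of the experiment for each order avoid any programming, and ordinary keyboards are fine.

Run it yourself and count the trial types in the output. Then show your statistician the pilot before recruiting, as 40 people may only detect a large change in adaptation. Overall interference and lapses make useful secondary outcomes.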